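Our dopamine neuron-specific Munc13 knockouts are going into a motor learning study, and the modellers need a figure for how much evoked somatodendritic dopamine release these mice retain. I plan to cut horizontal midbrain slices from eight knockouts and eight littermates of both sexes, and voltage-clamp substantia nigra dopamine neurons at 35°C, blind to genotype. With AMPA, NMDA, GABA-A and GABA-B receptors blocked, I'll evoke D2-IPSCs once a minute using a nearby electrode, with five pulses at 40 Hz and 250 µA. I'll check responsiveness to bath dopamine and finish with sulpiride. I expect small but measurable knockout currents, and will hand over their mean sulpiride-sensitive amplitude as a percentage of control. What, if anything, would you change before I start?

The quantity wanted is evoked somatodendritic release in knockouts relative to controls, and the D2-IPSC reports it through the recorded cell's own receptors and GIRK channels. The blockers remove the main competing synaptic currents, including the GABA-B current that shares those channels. Sulpiride then identifies the receptor, but says nothing about which cells supplied the transmitter. The deletion is confined to dopamine neurons, whereas the electrode excites everything nearby. What else there could activate D2 receptors?

Norepinephrine can, and noradrenergic axons reach the nigra with their Munc13 intact. Their input would add about the same current to both genotypes. If, for illustration, dopamine neurons supplied 90 units in controls and 10 in knockouts, another 10 in each would turn 11% retention into 20%. Bath dopamine would look perfectly normal throughout.

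I cannot work out the real contribution from the facts given, but even a minor one risks a large error, so it needs measuring and removing. These axons carry inhibitory α2 autoreceptors, which offers a way to do both in each cell.

I would add 1 µM UK14,304, an α2 agonist, for about eight minutes after the baseline in both genotypes, and calculate the percentage from the sulpiride-sensitive amplitudes that remain. My one check would be reversal with 1 µM idazoxan before bath dopamine and sulpiride, to distinguish suppression from rundown. I am fairly confident this gives the modellers a better figure, although suppression may be incomplete and current remains an index of release.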